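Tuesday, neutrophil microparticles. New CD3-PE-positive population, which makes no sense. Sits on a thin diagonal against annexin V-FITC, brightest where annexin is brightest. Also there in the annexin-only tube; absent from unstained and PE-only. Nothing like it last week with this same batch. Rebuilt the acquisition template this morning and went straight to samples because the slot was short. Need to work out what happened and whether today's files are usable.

This is almost certainly FITC spilling into PE, since it appears without any PE antibody. I probably lost the compensation when I rebuilt the template. Today's files should be usable, provided the signals are on scale.

- I'll compare the matrix, voltages and threshold with last week's. A changed threshold could make counts incomparable.
- I'll recompensate offline using today's annexin-only and unstained tubes. CD3 won't give a positive PE control here, so that needs capture beads at today's voltages.
- If annexin-positive and negative events then have matching PE medians in the annexin-only tube, I'll apply the matrix throughout.

Last week's matrix is a fallback if the settings match, but saturated samples need rerunning. Then I'll save the corrected template.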